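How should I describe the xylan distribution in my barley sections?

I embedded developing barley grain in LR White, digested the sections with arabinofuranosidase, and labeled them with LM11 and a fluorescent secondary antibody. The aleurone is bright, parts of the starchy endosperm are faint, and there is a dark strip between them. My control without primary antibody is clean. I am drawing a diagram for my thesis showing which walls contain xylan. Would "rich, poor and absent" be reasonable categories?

Best answer: Hold off on "absent" until you have labeled sections treated with alkali. Your enzyme removes arabinose but leaves acetyl groups, which probably also obstruct LM11. In differentiated oat, three or four layers under the aleurone stay nearly blank after arabinofuranosidase, yet label strongly after NaOH. That knowledge is qualitative, so check whether barley behaves similarly.

Swell adjacent sections in 2 M urea for 30 minutes and rinse well in PBS. Give one NaOH, one your enzyme and one buffer. Start with 0.1 M NaOH for 30–60 minutes at room temperature, then find the mildest conditions where signal plateaus and sections survive. Wash to neutrality, block for 30 minutes in 1% BSA in PBS, and apply LM11 for at least an hour at room temperature, then overnight at 4 °C.

Photograph the strip at fixed settings. If it lights up, and both xylanase digestion and antibody preincubation with wheat arabinoxylan abolish that signal, it contains xylan. Draw your diagram from the NaOH sections, and drop "rich" and "poor", because brightness does not measure content.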